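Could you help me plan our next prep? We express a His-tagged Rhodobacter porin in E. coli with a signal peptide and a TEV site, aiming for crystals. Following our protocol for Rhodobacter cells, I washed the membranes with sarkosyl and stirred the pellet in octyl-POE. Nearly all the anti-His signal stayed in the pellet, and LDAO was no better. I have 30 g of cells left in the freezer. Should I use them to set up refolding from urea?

First try extracting total membranes that have never touched sarkosyl. The wash can leave a porin made in E. coli insoluble in a detergent that would otherwise extract it, even when the same protocol works in the native host. Both your attempts followed that wash, so they cannot establish misfolding.

Prepare fresh membranes from a little of your cell paste. Wash half with sarkosyl and leave half untreated, then test portions of each in octyl-POE, 1% SB3-14 and 5% Elugent. Spin and blot equivalent amounts of every supernatant and pellet, including the wash. If a detergent works only on untreated membranes, the wash is the likely culprit. The evidence for this effect is narrow, so let this pilot decide.

Test tag cleavage in each candidate too, because SB3-14 can extract well yet inactivate TEV protease. If direct extraction in Elugent passes both checks, scale up as follows.

1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Rotate overnight at 4 °C.
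2. Centrifuge for one hour at 100,000 × g.
3. Dilute the supernatant fourfold and recirculate it over nickel resin overnight at 4 °C.
4. Wash in buffer with 0.25% Elugent and 30 mM imidazole, then elute at 250 mM imidazole.
5. Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Run it over nickel again, keeping the flow-through.
6. Gel filter into a defined crystallisation detergent, such as 0.45% (w/v) C8E4.

The columns will remove the inner membrane proteins that you were using sarkosyl to clear. Once the porin is pure, assess folding from its oligomeric state on gel filtration and its migration with and without boiling. Keep refolding in reserve until you have tried this.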